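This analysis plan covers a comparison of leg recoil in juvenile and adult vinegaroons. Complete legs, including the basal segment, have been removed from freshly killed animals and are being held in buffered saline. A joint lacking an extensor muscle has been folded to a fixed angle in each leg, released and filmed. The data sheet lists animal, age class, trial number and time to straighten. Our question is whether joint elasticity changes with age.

Whole-leg times will be reported only as passive extension independent of trunk pressure, because a narrow coxa may trap hemolymph that bending pressurizes. We will repeat matched bends after removing the coxa, then after cutting both adjoining segments at mid-length, leaving them open. Abrupt slowing followed by failure of the isolated joint will be classed as probably hydraulic. Only joints that extend when isolated will enter the elasticity comparison. Time ratios will not be converted into force shares. Because supporting evidence is sparse and cuts injure tissue, confirmation will require torque measurements across angles at controlled pressures.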